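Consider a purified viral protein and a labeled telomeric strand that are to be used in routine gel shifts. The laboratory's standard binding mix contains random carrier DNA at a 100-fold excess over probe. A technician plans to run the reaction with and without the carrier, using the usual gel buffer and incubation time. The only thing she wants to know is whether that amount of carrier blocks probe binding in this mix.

Most people would compare the two lanes, and here they would be right. Assume, for the derivation, that binding reaches equilibrium at independent sites and that complexes survive the run. With free protein P and probe dissociation constant Kd, the shifted fraction is f = P/(Kd + P).

Now add carrier with free site concentration C and dissociation constant Kc. It holds P × C/Kc of the protein. If the probe takes up a negligible share of total protein T, then T = P + P × C/Kc. Substituting gives f = T/[T + Kd × (1 + C/Kc)].

The carrier acts through C/Kc, so plentiful weak sites can compete as well as scarce tight ones. That matters when someone reads a lost band as proof of nonspecific binding, a claim that needs affinities for both strands, the duplex and scrambled controls.

The technician asks only whether f falls with this carrier in this buffer, which her lanes measure directly. She should run them, calculate shifted signal over total signal in each, and omit the carrier if it blocks binding.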